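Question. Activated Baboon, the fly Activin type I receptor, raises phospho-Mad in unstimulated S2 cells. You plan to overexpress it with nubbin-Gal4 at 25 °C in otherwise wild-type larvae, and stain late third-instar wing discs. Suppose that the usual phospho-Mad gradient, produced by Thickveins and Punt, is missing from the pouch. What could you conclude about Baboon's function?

Model answer. One protein has been made abundant, while the partners it shares with a relative have not. Whenever two users depend on a fixed supply, enlarging one can starve the other, which looks like specific inhibition. Similarly, adding surplus oxygenase to a cell lysate can slow its reaction, probably because scarce helper proteins become scattered among incomplete complexes.

Baboon and Thickveins both need the type II receptor Punt, and excess Baboon probably draws it away from BMP complexes. Baboon makes little phospho-Mad in return, because in the disc its preferred substrate, dSmad2, blocks that reaction. It would therefore be unsound to conclude that Baboon normally restrains BMP signalling, or that it cannot phosphorylate Mad in tissue. Indeed, baboon mutants have a nearly normal gradient.

The result would show only that the overexpressed receptor removes more signal than it contributes, and those two quantities need separate tests. To test titration, co-express Punt, with Punt alone as a control. Expect phospho-Mad throughout the expression domain with the pair, and no ectopic signal with Punt alone. This supports sequestration without proving it, since Punt might also boost Baboon's own activity. To expose direct output, deplete dSmad2 with and without the transgene, then ask whether the strong signal in the combination survives Thickveins knockdown.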